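An embryologist would naturally assume that a stained brain section shows cells where they lay in life. Yet macrophages clinging to the walls of the brain's cavities have no tissue around them, and come adrift during preparation. The count reads low unless slices are sealed in agarose before staining.

A surface chemist may likewise trust a thin carbon coating because it was complete when made. Large doses of ionic liquid can lift it, so that droplets supposedly wetting carbon actually rest on the support. In both cases, an attachment that sufficed at first fails before the measurement.

**Worked case**

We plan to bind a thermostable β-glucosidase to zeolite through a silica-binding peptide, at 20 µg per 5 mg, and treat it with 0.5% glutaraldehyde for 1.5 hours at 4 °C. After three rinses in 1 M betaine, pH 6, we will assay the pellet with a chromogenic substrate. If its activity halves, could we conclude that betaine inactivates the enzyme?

The inference assumes that a bound layer stays put through a change of liquid. Where it does not, absence is mistaken for damage. The enzyme corresponds to the macrophages or the carbon, and the rinses to the liquids that they meet. Betaine releases the peptide, so healthy enzyme would be poured away and betaine wrongly judged harmful.

The conclusion therefore would not follow. Bare zeolite has no amines, and glutaraldehyde must retain the proteins by joining them to one another. A short, cold step can need about 10%, with 0.5% leaving only about half as much bound activity after elution.

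Resuspend each pellet in 40 µL of 25% glutaraldehyde plus 60 µL of 50 mM phosphate, pH 6. Rotate for 1.5 hours at 4 °C and wash three times. Repeat the betaine rinses, assaying starting material, eluates and particles. Active eluates call for more crosslinking, whereas a fall in total activity suggests inactivation or restricted diffusion.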